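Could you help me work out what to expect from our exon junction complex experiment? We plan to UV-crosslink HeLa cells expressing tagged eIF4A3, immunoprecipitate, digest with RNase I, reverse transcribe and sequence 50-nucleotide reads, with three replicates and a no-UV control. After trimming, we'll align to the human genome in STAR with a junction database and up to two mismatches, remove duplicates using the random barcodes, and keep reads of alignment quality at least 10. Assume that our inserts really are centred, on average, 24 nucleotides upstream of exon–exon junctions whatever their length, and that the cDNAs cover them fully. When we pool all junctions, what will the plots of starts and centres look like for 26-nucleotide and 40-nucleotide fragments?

When a cDNA covers its whole insert, the trimmed read starts at the fragment's 5′ end, half a fragment length upstream of its centre. With centres at −24, a typical 26-nucleotide fragment runs from about −37 to −11, and a 40-nucleotide fragment from about −44 to −4.

Aligners can clip or misplace reads that barely cross a splice junction, but both of these typical fragments lie wholly within the upstream exon. Only the downstream tail of the distribution will cross, and STAR's junction database helps place those reads. Even 26 nucleotides usually map uniquely, and losses to repeats or the mismatch limit should mainly lower the counts without appreciably moving the peaks.

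Your start plots should therefore peak near −37 for the 26-nucleotide fragments and −44 for the 40-nucleotide fragments, with the longer class shifted about 7 nucleotides upstream. The centre plots should peak together at about −24. Expect this pattern in all three replicates, with far fewer reads in the no-UV control.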